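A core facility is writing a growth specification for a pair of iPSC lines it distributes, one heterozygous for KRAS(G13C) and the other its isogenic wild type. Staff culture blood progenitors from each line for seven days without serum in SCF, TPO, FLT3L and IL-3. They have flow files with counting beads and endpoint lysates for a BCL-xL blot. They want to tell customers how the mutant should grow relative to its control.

A specification written straight from these counts would assign to the mutation a result that also depends on the medium. A customer using other cytokines could see the opposite and reject good cells.

To see why, start with N0 cells that divide at average rate b and die at average rate d. After time t, N = N0 × exp[(b − d)t]. With equal inputs, the mutant-to-wild-type ratio is R = exp[(Δb − Δd)t], where each difference is mutant minus wild type.

Both differences depend on the cytokines. In SCF plus FLT3L, mutants cycle more and die less, raising R. In the full cocktail, they cycle less and tend to die more. IL-3 alone is enough to put their yield below wild type. Each term therefore calls for a step.

1. Fix N0 by plating equal numbers of sorted lineage-negative CD34+CD43+ cells, since mutants form progenitors less efficiently.
2. Vary the cytokines singly and together, including SCF plus FLT3L, that pair plus IL-3, and all four.
3. Obtain N on day seven as viable events × beads added / bead events. Calculate R for each medium, estimating its size from independent differentiations.
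4. Probe b with EdU, and d with Annexin V/7-AAD and sub-G1, in lean and rich media. Retain dying cells in the death gates, and check that these readouts account for R.
5. Compare expression after culture within a donor. The blot samples survivors, so it cannot supply d. BCL-xL can be high in the losing population.
6. State the medium beside each specification. Recommend lean medium for showing the mutant advantage, and rich medium with genotype-matched vehicle controls for screening.

The evidence for this reversal is narrow, and other labs' results are mixed. Confirm that adding IL-3 takes R below one in these lines before issuing the specification.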